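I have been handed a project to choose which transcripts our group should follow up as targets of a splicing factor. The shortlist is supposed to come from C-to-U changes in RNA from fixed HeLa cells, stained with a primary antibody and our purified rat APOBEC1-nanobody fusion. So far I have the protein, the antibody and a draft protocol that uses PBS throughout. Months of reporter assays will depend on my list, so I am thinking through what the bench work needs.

I should run the editing overnight at 37 °C in about 20 mM NaCl, counting salt from the protein stock. Even then, I expect only about a quarter conversion at good sites. Either 75 mM NaCl or 25 °C can erase the Sanger signal, so PBS could leave me shortlisting noise. Ice-cold PBS does suit binding and washing, because it holds the enzyme off until I rinse twice in cold low-salt buffer and warm up. Results elsewhere are mixed, so I will first check our batch on a test RNA across several salt concentrations.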